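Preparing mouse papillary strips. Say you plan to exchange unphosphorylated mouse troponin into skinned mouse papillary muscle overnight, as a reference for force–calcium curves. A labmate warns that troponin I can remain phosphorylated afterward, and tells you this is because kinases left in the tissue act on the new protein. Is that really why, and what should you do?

That explanation is possible but hasn't been demonstrated directly. Exchange can leave substantial phosphate, as it does in freshly skinned rat trabeculae, so check your strips.

1. Blot troponin I on Phos-tag gels, comparing recombinant protein with tissue before exchange, afterward and after a mock experiment. This shows whether phosphorylation falls and stays low.
2. If it does, measure directly, sparing other proteins from dephosphorylation.
3. Otherwise, try lambda phosphatase just before measuring (3,000 units/mL, one hour, room temperature, EGTA-free rigor buffer with 1 mM MnCl₂). Blot again after measuring to confirm removal.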